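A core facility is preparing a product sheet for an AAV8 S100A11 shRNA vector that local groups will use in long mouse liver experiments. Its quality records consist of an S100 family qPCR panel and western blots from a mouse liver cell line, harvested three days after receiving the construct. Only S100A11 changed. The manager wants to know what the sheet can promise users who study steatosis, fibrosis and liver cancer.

Blot S100A10 and S100A11 in livers from treated mice before promising specificity.

**1. Why are the existing records insufficient?**

Sustained S100A11 knockdown in liver can remove part of the S100A10 protein while its mRNA stays normal. Three days in culture can leave that protein untouched, so even clean cell blots give false reassurance.

**2. How should the facility test the vector?**

It should collect about eight treated and eight control-vector livers at one month, and again at the intended endpoint. Each liver needs RT-qPCR and paralog-specific blots for both targets, with normalized signals divided by the control mean. Reduced protein with steady mRNA points to post-transcriptional loss.

**3. What should users be told if S100A10 falls?**

Their fibrosis benefit may be inflated and tumor protection hidden, because S100A10 loss reduces fibrosis but promotes tumors in fatty liver. Findings on steatosis conflict between labs, so users should include an S100A10-only knockdown group to establish the direction. The depletion itself has little evidence behind it and may vary by model, so they should also blot their own livers.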